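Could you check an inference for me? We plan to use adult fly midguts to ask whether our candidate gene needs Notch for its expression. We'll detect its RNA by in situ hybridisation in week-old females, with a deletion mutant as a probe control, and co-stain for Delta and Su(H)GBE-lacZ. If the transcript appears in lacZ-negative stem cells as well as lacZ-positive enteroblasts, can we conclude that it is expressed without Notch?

Most people would ask first about nonspecific probe binding, but your deletion control covers that.

My concern is that your argument rests on a negative from an indicator proven on strong responses. Different outputs of one signal switch on at different levels, so one can be silent while another is running. In Chlamydia, tryptophan withdrawal induces starvation genes without producing the transcript loss seen in one gene under harsher treatment, probably because the two need different degrees of shortage.

Your candidate could be the easily triggered output, and the reporter the demanding one. You would then be calling a sensitive Notch target independent of Notch.

So the conclusion wouldn't follow. Midgut stem cells do have low Notch activity, which Su(H)GBE-lacZ fails to show. Switch to E(spl)mβ-lacZ, which labels them weakly and enteroblasts strongly. Drive Notch RNAi with esg-Gal4 and temperature-sensitive Gal80, moving adults from 18°C to 29°C for up to a week beside temperature-matched controls. Confirm that the stem cells lose their mβ signal, and then see whether your transcript persists in them.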